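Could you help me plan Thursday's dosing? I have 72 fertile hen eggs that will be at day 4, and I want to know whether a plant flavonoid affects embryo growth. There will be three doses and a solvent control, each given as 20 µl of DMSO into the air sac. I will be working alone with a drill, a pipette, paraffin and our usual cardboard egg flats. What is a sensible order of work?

Melt the wax and label everything first. Then drill one egg, inject it, seal it and lay it on its side within seconds, before touching another. Alternate among groups, and keep the eggs horizontal in the incubator too.

Filling a flat before sealing would leave dosed eggs standing, and even a few minutes upright reportedly raises mortality, probably because the embryo floats just beneath the DMSO. This comes from bench experience without a controlled comparison, so check your handling beforehand by following survival in some solvent-injected and uninjected eggs.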